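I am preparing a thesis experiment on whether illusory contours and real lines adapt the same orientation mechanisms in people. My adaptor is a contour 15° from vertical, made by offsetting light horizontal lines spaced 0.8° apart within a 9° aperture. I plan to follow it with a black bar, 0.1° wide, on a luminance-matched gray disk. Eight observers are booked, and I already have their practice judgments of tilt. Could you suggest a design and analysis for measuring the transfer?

Replace the gray disk in your main condition with the adaptor's own lines, redrawn without offsets. Use the same 9° aperture, 0.8° spacing, horizontal orientation, thickness, and line and field luminances. Position these continuous lines midway between those of the adaptor, and paint the bar on top.

This matters because aftereffects carry over better between similar backgrounds. On gray, transfer may approach zero even though it is reliable among lines. Scaling by a bar-to-bar effect would not rescue it, as only that reference would enjoy matching surroundings.

Next, prepare three comparison displays. In the first, interrupt the horizontal lines to leave a strip about 0.5° wide, with endpoints jittered by up to 0.3° to prevent a new contour. This shows whether intersections are responsible. In the second, use short vertical lines of the same total length, randomly displaced so that gaps cannot signal tilt. The third is your gray disk. Hold mean luminance equal throughout.

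Have everyone judge the bar on every display without adaptation, then run illusory and real-bar adaptation in counterbalanced blocks. Model responses to orientation x as P(clockwise) = 1/(1 + exp(−a(x − b))). The change in b from the same display's baseline is your aftereffect, free of any additive bias from the lines. Contrast the horizontal-line conditions directly with the other two within observers. Even matched transfer should be much smaller than the real-bar effect.

Look for reduced slopes, a, in case texture simply makes judgments harder. Given time, cross two backgrounds between adaptation and test. Similarity predicts an advantage whenever they agree, while salience predicts the greatest shift when a strong adaptor precedes a faint test.

Black is a sensible choice of bar, and other contrasts or polarities would need piloting. The evidence is limited and there is no established measure of similarity, so report your own estimate of the background effect with its uncertainty.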